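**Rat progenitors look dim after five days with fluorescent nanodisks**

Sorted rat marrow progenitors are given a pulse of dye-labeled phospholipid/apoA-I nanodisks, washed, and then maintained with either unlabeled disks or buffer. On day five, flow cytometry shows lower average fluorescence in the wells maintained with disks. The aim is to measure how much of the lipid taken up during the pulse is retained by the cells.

The usual reading is that dimmer cells have exported more lipid, but this assumes that both groups divided equally. Unlabeled disks may affect growth. In sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cultures, cargo-free disks can increase both total and absolute LSK numbers without detectable β-catenin stabilization. HDL's restraint of progenitors in vivo or under LDL stimulation therefore cannot rule out extra divisions, which would dilute the dye. The evidence is sparse and may not extend to rats, so check directly.

1. Count viable cells in buffer and at several empty-disk doses over all five days, matching feeding and residual detergent.
2. Multiply each count by the progenitor fraction of viable cells. Divide disk by buffer values for both numbers, pairing within independent experiments.
3. Report fluorescence per cell within each gate, and add a reading within hours of the pulse.

If the disk wells contain more cells, dilution may explain some of the dimming. If you later load the disks, judge the cargo's growth effect against matched empty ones.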